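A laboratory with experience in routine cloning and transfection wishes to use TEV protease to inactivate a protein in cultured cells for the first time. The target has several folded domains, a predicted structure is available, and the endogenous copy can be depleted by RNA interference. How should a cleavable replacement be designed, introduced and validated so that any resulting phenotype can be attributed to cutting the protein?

Replace the endogenous protein with an RNAi-resistant version carrying a TEV site between domains that must stay connected, and compare it with an uncleavable twin.

1. Choose three or four exposed, poorly conserved linkers from the predicted structure. Avoid loops within domains and tightly packed interfaces, where the fragments may remain together and functional.
2. Insert the site, ENLYFQG, with about five flexible residues on each side. If a folded domain follows closely, use a charged spacer of about ten residues on that side, such as a FLAG tag, because a crowded site can stay mostly uncut overnight. Keep the final glycine, since substitutions tolerated in vitro, such as methionine, can nearly abolish cutting at such a site. Add different small tags at the two ends and silent mutations across the siRNA target. For the twin, mutate the site's critical glutamine.
3. Screen by transient co-transfection with a mammalian codon-optimized, autolysis-resistant TEV, such as S219V, directed to the target's compartment. This works in the cytosol and nucleus, but poorly in the secretory pathway.
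4. Make stable lines expressing near-endogenous levels, with doxycycline-inducible TEV. Confirm normal localization and full rescue after 48 to 72 hours of knockdown.
5. Induce TEV and blot for both tags over 2 to 24 hours, aiming for at least 90% cleavage and little beforehand. Check fragment separation by co-immunoprecipitation or imaging.
6. Require the phenotype to follow cleavage and to be absent with the uncleavable twin plus TEV, and with catalytically dead TEV.

If cutting is poor, lengthen the linkers or use tandem sites. If the phenotype differs from knockdown alone, express each fragment separately to test for residual or dominant activity.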